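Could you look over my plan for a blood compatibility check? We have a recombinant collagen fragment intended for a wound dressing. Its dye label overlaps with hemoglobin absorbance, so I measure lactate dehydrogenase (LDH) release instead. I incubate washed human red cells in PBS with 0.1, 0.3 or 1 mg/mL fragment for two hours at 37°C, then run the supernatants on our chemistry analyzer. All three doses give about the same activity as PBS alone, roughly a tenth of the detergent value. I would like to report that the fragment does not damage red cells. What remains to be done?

You need to repeat the experiment with an inert protein defining zero lysis. Washed red cells can break down in protein-free PBS, and added protein can protect them. Your fragment could be preventing that background while causing some lysis of its own, leaving total LDH unchanged. For now, you can say only that release did not exceed that in PBS. Activity up to about the size of your background could be hidden.

1. Prepare bovine serum albumin (BSA) in the fragment's exact buffer, matching molarity at each dose. If the molecular weights differ greatly, add a mass-matched series.
2. Incubate fragment, BSA, PBS-only and detergent samples together, using one cell suspension and the same plasticware.
3. Collect supernatants at time zero and at two hours. Check that the fragment, BSA and detergent do not themselves alter the LDH measurement.
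4. Calculate percent lysis as 100 × (L_fragment − L_BSA) / (L_detergent − L_BSA), where L is LDH activity and the BSA value belongs to the matching dose.
5. Report PBS separately. If it exceeds BSA, it is an unsuitable zero, and the gap as a fraction of full lysis is roughly what you would have missed. If they agree, the choice matters little.
6. If the BSA samples rise well above time zero, titrate the BSA, use fresher cells or shorten the incubation. Should you add carrier BSA to everything, also test without it, since albumin can bind and inhibit some lytic agents.
7. If the fragment sits slightly above BSA, look for a dose response and compare a second inert protein before calling it lytic. It may just protect less well than albumin.

This advice rests on practical observation and known albumin effects. Neither the best BSA concentration nor a typical error is established, so rely on the gap you measure yourself.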